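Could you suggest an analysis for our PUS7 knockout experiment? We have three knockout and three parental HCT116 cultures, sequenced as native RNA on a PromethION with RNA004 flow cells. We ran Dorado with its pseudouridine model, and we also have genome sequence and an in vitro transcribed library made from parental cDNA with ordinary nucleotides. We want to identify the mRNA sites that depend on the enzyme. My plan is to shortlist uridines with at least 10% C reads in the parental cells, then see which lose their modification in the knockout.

Change the shortlist first, because it could remove your best targets before you ever compare genotypes. Reading pseudouridine as C was characteristic of RNA002. With RNA004, a fully modified position may give only a few percent C while Dorado calls most of its reads modified. A knockout design does nothing to restore that signature.

1. Process all seven libraries with one model version and one set of thresholds, and mask genomic variants in either line.
2. Count valid reads, which match the reference U and are classified as modified or canonical. Require 20 per site in each sample being compared. Leave C reads out, since they can come from variants or mismapping.
3. Take the reference 9-mer centred on each site, because the pore model spans nine bases. Find the fraction of valid reads falsely called modified for that 9-mer in your transcribed library.
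4. For each culture, calculate adjusted occupancy = modified reads / valid reads − the 9-mer's false-positive rate.
5. Shortlist and rank parental sites reaching 0.20, however little mismatch they show. Then look for a consistent fall in the knockouts, without requiring the knockout values to pass that cutoff.
6. Label sites uncertain if coverage is thin, the sequence is of low complexity or another putative modification lies within five bases. Test sites with many C reads but little Dorado signal separately.
7. Estimate chance passes by multiplying the binomial probability of passing at the control's rate by the number of positions screened. Systematic errors are additional.
8. Give high confidence only to passing sites with independent support, ideally chemical mapping in HCT116. Agreement among cultures shows only repeatability.

The synthetic evidence covers few contexts, all fully modified, and findings differ between laboratories, so this may not hold at all your sites. Check leading targets with matched modified and unmodified oligonucleotides, including mixtures if you intend to quantify partial loss.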